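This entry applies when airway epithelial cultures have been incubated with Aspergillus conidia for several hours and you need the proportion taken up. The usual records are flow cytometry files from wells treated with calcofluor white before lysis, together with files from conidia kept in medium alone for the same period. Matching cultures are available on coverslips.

The reference conidia never met epithelial cells. Coculture can leave external conidia faintly stained, so this reference can greatly inflate uptake.

1. Fix cocultures containing prelabeled conidia and apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) to reveal host membranes.
2. Collect confocal stacks through whole cells, because single planes make overlying conidia look engulfed.
3. Count only conidia fully enclosed in side views as internal, because brightness cannot establish location.
4. Calculate 100 × internal / (internal + surface-bound), since washed-away conidia go uncounted.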